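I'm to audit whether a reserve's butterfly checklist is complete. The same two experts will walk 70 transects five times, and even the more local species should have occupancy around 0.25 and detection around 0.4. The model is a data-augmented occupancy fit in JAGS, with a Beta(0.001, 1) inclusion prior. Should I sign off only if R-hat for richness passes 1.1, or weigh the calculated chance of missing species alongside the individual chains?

Uneven observer skill needn't detain me, with the same experts throughout. What bothers me is using a sampler diagnostic as a grade for the data. R-hat measures agreement among chains, and strong data can make it harder for chains to travel between states.

Here an unseen butterfly can leave the modelled community only when it occupies none of 70 transects. That could be what traps chains, although it hasn't been demonstrated. My miss probability, [1 − 0.25(1 − 0.6^5)]^70, is about one in a hundred million. The first rule might thus fail an excellent checklist and send people out for another season.

I'll take the second way. In this setup, richness R-hat is at its worst, over 1.5 or even infinite, when almost no species were missed, because the indicators barely mix. A thin survey would more likely pass, while giving a broad and often inflated total. I'll average the miss probability over community distributions from a pilot fit, vary the initial indicators, and read each richness trace apart from the hyperparameter diagnostics. My audit will record any lasting sticking, and say that nearly undetectable species can't be excluded.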